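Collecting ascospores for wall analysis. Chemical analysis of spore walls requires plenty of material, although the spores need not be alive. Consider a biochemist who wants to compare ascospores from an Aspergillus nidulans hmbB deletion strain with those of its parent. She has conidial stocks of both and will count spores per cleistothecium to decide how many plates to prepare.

Yield depends heavily on how the plates are poured and closed. Customary taping leaves this mutant with tiny, nearly empty bodies, as does ordinary unsealed culture. Use 40–45 mL of complete medium per 9 cm dish, unsealed, at 37 °C in darkness. Pick the few large cleistothecia from the colony perimeter after four to six weeks, watching for drying. Later harvests give more spores but almost no live ones, which is acceptable here. Support for the exact volume is slight, so try all three setups before scaling up.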